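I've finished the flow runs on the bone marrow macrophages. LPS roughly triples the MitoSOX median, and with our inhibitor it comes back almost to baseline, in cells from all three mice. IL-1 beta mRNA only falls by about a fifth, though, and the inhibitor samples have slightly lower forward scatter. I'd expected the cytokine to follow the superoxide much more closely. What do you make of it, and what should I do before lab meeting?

IL-1 beta transcription may depend only partly on mitochondrial superoxide, since LPS drives it strongly through NF-kappa B. However, the MitoSOX drop could be exaggerated, because smaller or depolarized cells take up less dye.

Before lab meeting, I would do these in order:

1. Regate your files on live singlets with matched forward scatter. If the drop persists, size doesn't explain it.
2. Run TMRM at about 20 nM with an FCCP control, plus annexin V and a viability dye. Preserved potential and viability support a real decrease. Otherwise, titrate the inhibitor down.
3. If time allows, measure secreted IL-1 beta after LPS plus ATP or nigericin, adding inhibitor after priming, since superoxide may matter more for inflammasome activation. MitoTEMPO makes a useful comparison.

Show each mouse's paired values, and treat the mRNA change cautiously, as a fifth is only about 0.3 cycles.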